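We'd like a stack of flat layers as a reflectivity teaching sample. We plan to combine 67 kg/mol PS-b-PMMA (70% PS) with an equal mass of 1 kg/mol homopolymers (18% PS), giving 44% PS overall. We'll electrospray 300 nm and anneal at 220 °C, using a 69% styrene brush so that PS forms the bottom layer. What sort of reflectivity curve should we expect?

Most people would ask whether a cylinder former can make lamellae at all, but 44% total PS is below this copolymer's changeover, at about 46–60%.

The weaker link is that you've judged the surface's preference from unblended polymer. When two plentiful additives both gain from touching a wall, a structure that admits both can beat one that the wall's chemistry would otherwise select.

Your short PS and PMMA chains probably both seek the substrate. A continuous PS bottom layer would bar the PMMA homopolymer, which is about 40% of the film, whereas upright lamellae let both in. You would see thickness fringes with weak or absent multilayer Bragg peaks, and might mistake an ordered film for a disordered one.

Expect mostly vertical lamellae, possibly through the entire 300 nm. Neat lamellae need 55–60% styrene to stand, but with this much very short homopolymer they stand on about 70%, where blended cylinders lie flat. Mixed orientations are also possible, so check one film by GISAXS and cross-sectional microscopy. In-plane peaks at integer multiples of the primary position, without a ring, indicate vertical lamellae. For your flat stack, use a neat symmetric copolymer on a strongly preferential surface such as native silicon oxide.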